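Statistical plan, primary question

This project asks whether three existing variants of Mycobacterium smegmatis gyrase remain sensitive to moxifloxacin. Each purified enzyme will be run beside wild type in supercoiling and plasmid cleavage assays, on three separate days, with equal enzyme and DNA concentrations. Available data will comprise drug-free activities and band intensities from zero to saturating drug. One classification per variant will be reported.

The primary endpoint will be the variant-to-wild-type ratio of net maximal cleavage, defined as fitted plateau minus that enzyme's drug-free baseline, in percent of input DNA linearised. Replicate days will provide its interval.

Half-maximal concentrations are insufficient because a variant that barely cleaves can retain its catalytic IC50 and even have a lower cleavage midpoint. Sensitivity will therefore require both a ratio near one and retained potency. Given adequate drug-free activity, a markedly reduced ratio will support resistance however low the midpoint. Lacking a validated cutoff, we will report modest reductions as partial responses.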